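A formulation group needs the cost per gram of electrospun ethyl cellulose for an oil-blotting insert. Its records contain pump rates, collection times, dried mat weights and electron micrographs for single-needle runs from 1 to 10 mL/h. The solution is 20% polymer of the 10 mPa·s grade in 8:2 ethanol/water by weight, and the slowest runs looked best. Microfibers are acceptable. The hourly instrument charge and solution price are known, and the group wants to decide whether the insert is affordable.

Extend the measurements to 100–150 mL/h before calculating any cost. The reason follows from how a mat gains its mass.

A pump running at Q mL/h for t hours, with c grams of polymer per milliliter of solution, delivers Qtc grams. Some is lost to the chamber walls, so a dry mass m corresponds to a yield Y = m/(Qtc). Output is therefore QcY grams per hour. With an hourly charge H and a solution price S per milliliter, the spinning cost per gram is H/(QcY) + S/(cY).

The recipe fixes c, and Y cannot exceed one, so only Q can cut the first term a hundredfold. The existing records seem to cap Q, but stability falls and then recovers. Slow feeds dry at the tip, clogging worsens near 10 mL/h, and jetting may remain broken at 20–60 mL/h. At 100–150 mL/h, the cone retracts into the needle and jets steadily, giving porous, bead-free microfibers more uniform than those at 1 mL/h. Rapid flow probably prevents tip drying, and ethanol escaping in flight may precipitate the polymer before it can land wet.

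Obtain the inputs as follows.

1. Ground the collector in a fume hood and verify that the pump sustains the back pressure.
2. Spin downward through a 22 G needle at 15 kV over 20 cm, near 25 °C and 40% humidity.
3. Collect for ten minutes each at 1, 10, 30, 60, 100 and 150 mL/h, regardless of poor intermediate behavior.
4. Vacuum-dry, weigh and calculate Y with t = 1/6 h. Expect to lose roughly a fifth at the top rate.
5. Inspect by electron microscopy, cutting fibers frozen in liquid nitrogen to reveal pores.
6. Enter the largest Q that repeatedly gives steady jetting and separate, bead-free fibers into the cost formula, with its measured Y.

The window is established for only one formulation and apparatus, so price from your own runs. Also check that the weaker mat survives handling as an insert.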